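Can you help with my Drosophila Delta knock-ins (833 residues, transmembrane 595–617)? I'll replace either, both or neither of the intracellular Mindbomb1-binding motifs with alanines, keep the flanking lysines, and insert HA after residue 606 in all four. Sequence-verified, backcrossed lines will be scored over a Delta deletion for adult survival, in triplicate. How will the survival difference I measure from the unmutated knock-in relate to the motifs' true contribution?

The comparison requires the unmutated, tagged knock-in to supply working Delta, so the position of the tag matters. Residue 606 lies in the middle of the transmembrane segment, with 12 of its 23 residues on one side and 11 on the other. Crossing the roughly 3 nm hydrocarbon core of a membrane takes about 20 largely hydrophobic helical residues, and neither half is long enough alone.

HA, with the sequence YPYDVPDYA, adds nine residues, including two aspartates and two prolines. As a rough estimate, each aspartate near the bilayer centre costs 3 kcal/mol and each proline 2, against a margin of only a few kcal/mol favouring insertion of a typical single-pass helix. The translocon is therefore likely to pass much of the protein into the ER lumen, to be retained, degraded or secreted. Delta must be anchored, with its tail in the cytoplasm, for Mindbomb1 to ubiquitinate it and drive the endocytosis that activates Notch.

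Sharing the tag across all four lines does not cancel this defect, because it removes the process through which the motifs act. Some protein might still insert, but it would need to provide a substantial fraction of normal activity. Delta is already haploinsufficient at half dose, and over a deletion the knock-in is the only source. Sequencing and backcrossing would reveal none of this.

The likeliest result is that all four alleles behave as nulls or severe hypomorphs, dying as neurogenic embryos and giving few or no adults over the deletion. The measured difference will be near zero and will understate any real contribution of the motifs. The tag should be omitted or moved to a tolerant site outside the membrane segment, clear of the motifs and lysines, such as the C-terminus. Before the mutants are built, the tagged control should be shown to reach the cell surface and to survive over the deletion as well as an untagged allele does.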